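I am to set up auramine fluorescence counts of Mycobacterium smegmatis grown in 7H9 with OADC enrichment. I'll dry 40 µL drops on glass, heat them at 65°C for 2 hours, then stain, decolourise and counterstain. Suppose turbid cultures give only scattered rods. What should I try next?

I'd be assuming that a deposit survives several wettings. Liquid can undo a weak bond, leaving a different surface to be measured. Thin carbon coatings do this under enough ionic liquid: they lift, and droplets supposedly on carbon sit on bare support. My dark fields might likewise be bare glass, and I'd wrongly blame the dye.

In carbol fuchsin staining, heated albumin retains broth smears poorly until UV-C makes it adhesive. OADC already supplies the albumin, so after heating I'll give uncovered slides 10 minutes, face up, in a crosslinker at about 3.5 mW/cm². The benefit with auramine is only my suspicion. I'll count coded triplicates against partners shielded with dark paper, and keep the step if more rods remain and still fluoresce brightly.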